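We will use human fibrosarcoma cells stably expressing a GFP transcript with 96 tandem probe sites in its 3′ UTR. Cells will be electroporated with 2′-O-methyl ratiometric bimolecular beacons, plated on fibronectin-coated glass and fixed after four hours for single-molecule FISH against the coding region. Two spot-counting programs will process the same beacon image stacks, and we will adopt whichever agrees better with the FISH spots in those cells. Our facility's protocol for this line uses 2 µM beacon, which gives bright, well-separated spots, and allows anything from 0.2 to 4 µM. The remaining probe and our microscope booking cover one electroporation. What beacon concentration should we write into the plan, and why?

Both programs will read the same stacks and be scored against the same FISH spots, so delivery, expression and fixation are identical for the two. Concentration cannot give one a better sample than the other. What it can change is the kind of image on which they compete, and a ranking obtained on one kind need not carry over to another.

My first worry about 2 µM is that bright, well-separated spots might be so easy that both programs score almost perfectly. Dropping toward 0.2 µM would occupy fewer of the 96 sites and might pull them apart. But that would select the better program for dim spots, whereas the facility's routine images are bright. It would also risk leaving many transcripts undetectable by either, with no second electroporation available. A tie under working conditions would be a useful answer, because either program would then do.

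Going up to 4 µM seems no more helpful. The spots are already bright, and additional unbound beacon could raise the background or add nonspecific puncta, again shifting the test away from ordinary use.

Could 2 µM compromise the reference? The beacons bind the 3′ UTR and the FISH probes bind the coding region, so they should not compete. FISH will miss some transcripts, and some RNA fragments will carry only one target region, but these mismatches face both programs. They could reward one that merely gets the total right through cancelling errors, which matching individual spots would expose. Any effect of beacons on transcript abundance is shared too, since both signals come from the same fixed cells.

I would write 2 µM into the plan, because it is known to give usable spots in this line and represents the images the chosen program will presumably have to count. My one precaution would be to fix a spot-matching score in advance that penalizes both misses and false detections. I am confident this is the best use of the single electroporation, though the programs may well finish close together.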